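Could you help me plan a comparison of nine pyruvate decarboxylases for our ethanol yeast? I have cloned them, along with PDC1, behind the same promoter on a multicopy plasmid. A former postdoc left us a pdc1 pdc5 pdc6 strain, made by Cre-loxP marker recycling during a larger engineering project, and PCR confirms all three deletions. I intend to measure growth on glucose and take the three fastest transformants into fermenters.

Start rebuilding the knockout with Cas9 now, ideally in your production background. Repeated Cre recycling can rearrange chromosomes without affecting your PCR results. If a background defect limits growth, every adequate enzyme reaches that limit, and a weak one ties with PDC1.

Delete PDC5 and PDC6 first, adding ARO10 if aromatic by-products matter. Keep the thiamine regulator THI3. Delete PDC1 last, maintain the cells on ethanol and glycerol, and cure the guide plasmids.

Before ranking anything, grow each host with empty vector and with PDC1, alongside its wild-type parent, in the same glucose medium. Fit µ as the exponential-phase slope of ln(OD) against time, and calculate recovery as µ(PDC1 rescue)/µ(wild type). Recovery around a third, with dissimilar enzymes tied, suggests a ceiling. There is no firm cutoff, because plasmid burden and expression also affect it.

Compare all nine genes in a host that recovers well, and assay extracts if rates still cluster. Measure ethanol and by-products before picking your three, since a slower strain can give a better yield.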